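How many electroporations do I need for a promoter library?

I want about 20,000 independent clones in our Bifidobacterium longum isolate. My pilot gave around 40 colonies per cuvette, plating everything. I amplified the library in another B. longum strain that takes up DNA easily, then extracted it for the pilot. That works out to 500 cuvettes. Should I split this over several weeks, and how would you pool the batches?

Best answer: Recheck your DNA source before scheduling anything. Another B. longum strain's methylation may leave your isolate's restriction sites exposed, and possibly attract enzymes that cut methylated DNA. It can perform worse than unmethylated plasmid, though nobody knows how often.

Prepare the library in dam⁻ dcm⁻ E. coli, keeping enough colonies to preserve diversity. Repeat the pilot with equal amounts of both preparations, using one cell batch, triplicates and a no-DNA control. Keep your current donor only if it wins. Then divide 20,000 by the winning yield per cuvette and plan your batches from that.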